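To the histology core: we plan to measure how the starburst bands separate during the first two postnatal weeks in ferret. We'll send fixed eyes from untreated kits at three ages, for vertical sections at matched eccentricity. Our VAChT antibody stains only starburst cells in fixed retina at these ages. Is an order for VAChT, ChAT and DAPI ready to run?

Yes, after one consideration: you are relying on a staining pattern as proof of selectivity. That becomes unsafe when an antibody carries a toxin into a living eye, because binding after fixation doesn't establish which cells will take it up and die. Coupled to saporin, a starburst-selective VAChT antibody can deplete horizontal cells as heavily as its target, so those experiments need counts through every layer.

Your kits are untreated, however, and the antibody will only label fixed sections, the very conditions in which its selectivity is established. We'll run the three stains with our usual no-primary control and measure band separation as ordered.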